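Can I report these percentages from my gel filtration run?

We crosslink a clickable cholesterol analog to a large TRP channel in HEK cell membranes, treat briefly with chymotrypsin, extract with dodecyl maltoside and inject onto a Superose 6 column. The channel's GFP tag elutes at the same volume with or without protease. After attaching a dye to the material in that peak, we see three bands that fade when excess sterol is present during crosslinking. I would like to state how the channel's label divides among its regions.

Best answer: So far, your percentages describe only label recovered in that peak. A cleaved channel may release a domain in detergent and elute almost unchanged. At constant shape and density, radius follows the cube root of mass, so losing a tenth of the mass shrinks it by only 3 to 4%. GFP tracks only what remains attached to it. A released piece would elute later, among unrelated sterol-binding proteins.

Collect the entire run for undigested material and for digests with and without competitor. Image dye and protein on gels of every fraction, plus any pellet removed before injection. Identify each competable band by mass spectrometry, even those that look like contaminants.

For each channel fragment, subtract the signal with competitor from that without, divide by the proportion loaded, and sum over fractions. Divide by the total for all channel fragments to get its share, and check that total against undigested channel.

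Also put a labeled digest of purified channel straight onto a gel. Extra labeled bands there point to losses from the peak, though purification may alter labeling or cleavage. This kind of loss is sparsely documented, and your channel may prove to hold together.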